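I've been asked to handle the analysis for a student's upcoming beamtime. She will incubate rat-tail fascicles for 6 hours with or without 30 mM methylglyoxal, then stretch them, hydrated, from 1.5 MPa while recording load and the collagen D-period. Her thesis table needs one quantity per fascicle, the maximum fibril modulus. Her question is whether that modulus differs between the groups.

Methylglyoxal makes me pause, because at this dose and duration it leaves the starting period of rat-tail fibrils roughly 1 nm shorter. That would matter if she were comparing strain at yield. Untreated periods only lengthen by 2–3 nm before the tissue yields, so a shorter start could easily be misread as a longer finish.

But her table contains only a slope. With strain defined as (D − D₀)/D₀, the modulus equals D₀ times the slope of fibril stress against D. Subtracting a different starting value moves the curve sideways without tilting it. Dividing by a different one rescales the modulus by about 1 part in 67, or 1.5%, which is too little to matter here. That holds whatever causes the shortening.

So the standard calculation will do. I'll divide tissue stress by a fibril area fraction of 0.74 to estimate fibril stress, plot it against ordinary fibril strain, and take the steepest slope for each fascicle. Those are the values I'll compare between groups.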